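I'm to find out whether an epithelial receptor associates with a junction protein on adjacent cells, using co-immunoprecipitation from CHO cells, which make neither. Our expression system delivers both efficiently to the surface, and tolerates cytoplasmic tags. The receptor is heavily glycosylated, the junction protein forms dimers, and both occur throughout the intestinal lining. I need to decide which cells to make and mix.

The usual worry would be proteins stuck inside the cell, but surface delivery is already taken care of.

What bothers me is that the obvious mix would separate two things that naturally sit together. Binding can depend on such surroundings for additional contacts or correct orientation, and a pared-down test then reads too low. Bcl-xL, for example, can stop inhibiting a calcium channel when its membrane anchor is cut off, although it stays folded. Possibly the anchor positions it.

My receptor would be intact, but deprived of the junction protein normally beside it. Since that protein pairs with itself, a local copy might even bridge to one opposite. With receptor-only cells I could get blank after blank and dismiss a real complex.

A bait can need its partner in the same cell before it will capture that partner from a neighbour. I can only suspect that for this pair, so I'll compare directly. I'll make receptor-only cells and cells with receptor plus HA-tagged partner, and co-culture each with Myc-tagged partner cells, keeping receptor and Myc levels comparable. Then I'll precipitate the receptor and measure Myc per recovered bait, since HA could come from the same cell. Signal must exceed empty-neighbour and mixed-lysate controls, with nothing in the no-bait lane. If only the doubly transfected cells capture Myc, they need their own copy.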